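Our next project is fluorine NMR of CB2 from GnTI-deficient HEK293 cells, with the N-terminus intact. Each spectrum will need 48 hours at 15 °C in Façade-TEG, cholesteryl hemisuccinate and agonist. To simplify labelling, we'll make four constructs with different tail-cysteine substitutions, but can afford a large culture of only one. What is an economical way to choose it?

You might expect the short glycans from those cells to be a liability, but your intact N-terminus keeps the attachment site, and short chains stabilise CB2 about as well as complex ones. The danger in economising is that it invites choosing before the protein reaches its final surroundings. Those surroundings help determine which residues it depends on, so an early winner can finish last.

Here the shortcut would be melting crude membranes. CB2 without its palmitoylated cysteine can pass that test, then prove as fragile in detergent as bacterial receptor, which can lose most of its activity during an acquisition like yours. Meanwhile, you might reject a mutant that purifies well.

Save on scale instead, since G protein activation needs only about 20 ng per reaction. Purify wild type and all functional constructs into the same NMR buffer, and rank their activity loss at 40–42 °C. Identify the acylated cysteine by tandem mass spectrometry without reduction or alkylation. Grow the best construct that retains it, once a small sample has survived 48 hours at 15 °C.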